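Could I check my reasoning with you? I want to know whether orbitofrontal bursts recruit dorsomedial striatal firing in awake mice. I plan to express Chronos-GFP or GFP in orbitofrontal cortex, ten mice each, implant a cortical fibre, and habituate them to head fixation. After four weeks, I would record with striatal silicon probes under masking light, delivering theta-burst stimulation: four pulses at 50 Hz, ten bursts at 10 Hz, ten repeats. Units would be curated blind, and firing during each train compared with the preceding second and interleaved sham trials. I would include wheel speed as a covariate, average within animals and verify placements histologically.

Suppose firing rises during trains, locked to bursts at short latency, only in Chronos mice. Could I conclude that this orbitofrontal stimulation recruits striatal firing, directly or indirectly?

Let me lay out the timing. Four pulses at 50 Hz span 60 milliseconds, and bursts begin every 100 milliseconds, leaving 40 milliseconds from the last pulse of one to the first of the next. Each train therefore delivers forty pulses in about a second. Chronos closes within a few milliseconds, so it should keep up. Cortical neurons may miss pulses and their synapses may depress, but both would weaken a response rather than create one.

Could the pattern induce plasticity? Four hundred pulses in theta bursts might alter corticostriatal strength, and activity could carry over into a later baseline. That would matter if you were estimating the strength of an untouched connection. You are asking only whether this stimulation recruits firing, which remains true even if the response changes across repeats. Interleaved sham trials also help expose baseline drift.

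I next consider false signals. Light can produce electrical artefacts on silicon probes, warm tissue or provide a visual cue, but GFP mice receive the same light, the fibre is in cortex, and you use masking. Heat also builds too slowly to explain tight locking easily. Evoked population potentials could contaminate sorting only in Chronos mice, but they are mostly slower than spikes, curation should reject them, and overlapping spikes more often cause undercounting.

Stimulation might make the mice move, including in ways the wheel misses. However, movement and its sensory feedback generally take tens of milliseconds or more, against roughly 5 to 15 milliseconds for corticostriatal drive. Closely spaced pulses make it hard to assign each spike to a particular pulse, and relays through thalamus or other cortex remain possible, but your wording already allows indirect routes.

I would go ahead as planned. Given that result, I am confident that the risk of misleading yourself is low, and you could conclude that this orbitofrontal stimulation recruits striatal firing, directly or indirectly.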